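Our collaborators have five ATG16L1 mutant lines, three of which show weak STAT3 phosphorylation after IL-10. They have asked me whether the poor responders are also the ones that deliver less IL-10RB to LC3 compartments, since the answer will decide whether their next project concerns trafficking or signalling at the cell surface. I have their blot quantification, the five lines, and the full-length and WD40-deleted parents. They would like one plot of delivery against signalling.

The usual approach would be to copy their stimulation, IL-10 only, and measure overlap, but that would probably flatten my delivery axis. IL-10RB is rarely seen with LC3 under those conditions, most likely because it moves on quickly. I could end up reporting no relationship, and steering them away from trafficking, when I had only plotted background.

I need to hold the receptor there with bafilomycin A1. Could that erase a WD40-dependent signal? It would if I were measuring V-ATPase-driven lipidation. I cannot infer that mechanism from the domain requirement, though, and for this receptor the drug brings out the gap between full-length and deleted protein.

My first task is to get LC3B stably expressed at similar levels in all seven lines. Then I will pilot the two parents with 75–100 nM bafilomycin in complete medium for one to two hours, followed by half an hour in warm medium holding both the drug and about 50 ng/ml IL-10. Any surface labelling goes between those incubations, on ice and with drug. There is little evidence on the best schedule, so I will take the shortest one that cleanly resolves the parents.

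Next I will run the whole set, fix in 100% methanol at −20°C for five minutes, and stain. My per-cell measure is receptor vesicles with LC3 over all receptor vesicles. Vesicle totals get their own graph, since losing WD40 reduces them too. A no-cytokine drug well and a shifted-channel analysis will show how much the piled-up autophagosomes contribute.

The delivery axis will be (mutant − deletion)/(full-length − deletion), plotted against their existing drug-free STAT3 values. If the parents do not separate, I will not draw the plot. If weak signalling goes with low delivery, trafficking is worth pursuing, although that would not prove causation. I will also warn them that a mild defect might escape this assay.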